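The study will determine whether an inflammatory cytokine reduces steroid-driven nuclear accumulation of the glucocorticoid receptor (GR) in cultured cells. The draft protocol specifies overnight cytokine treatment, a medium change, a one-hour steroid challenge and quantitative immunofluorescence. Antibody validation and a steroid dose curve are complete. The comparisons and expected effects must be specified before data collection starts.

Include an arm in which the cytokine is added again with the steroid. A change to steroid-only medium ends the exposure, and inhibition that took hours to develop may not survive the challenge.

Run four steroid-treated arms with identical medium changes: no cytokine (S), pretreatment only (P), co-treatment only (C) and both phases (B). Add vehicle and cytokine-only controls. Express each arm as 100 × its nuclear intensity / the nuclear intensity of S. Across independent experiments, estimate (B − P) − (C − S), where a negative value indicates more than additive inhibition.

For IL-1β in lung epithelial cells, expect B near 70%, with P and C near 100%. Before borrowing any other effect size, confirm what its challenge medium contained. These expectations come from one cell line and one washout schedule, so vary the washout interval if persistence matters.

Interpret a null P only alongside a B that shows inhibition, and give confidence intervals because a small decrease may remain. Report cytoplasmic and total GR too, since receptor loss may contribute.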